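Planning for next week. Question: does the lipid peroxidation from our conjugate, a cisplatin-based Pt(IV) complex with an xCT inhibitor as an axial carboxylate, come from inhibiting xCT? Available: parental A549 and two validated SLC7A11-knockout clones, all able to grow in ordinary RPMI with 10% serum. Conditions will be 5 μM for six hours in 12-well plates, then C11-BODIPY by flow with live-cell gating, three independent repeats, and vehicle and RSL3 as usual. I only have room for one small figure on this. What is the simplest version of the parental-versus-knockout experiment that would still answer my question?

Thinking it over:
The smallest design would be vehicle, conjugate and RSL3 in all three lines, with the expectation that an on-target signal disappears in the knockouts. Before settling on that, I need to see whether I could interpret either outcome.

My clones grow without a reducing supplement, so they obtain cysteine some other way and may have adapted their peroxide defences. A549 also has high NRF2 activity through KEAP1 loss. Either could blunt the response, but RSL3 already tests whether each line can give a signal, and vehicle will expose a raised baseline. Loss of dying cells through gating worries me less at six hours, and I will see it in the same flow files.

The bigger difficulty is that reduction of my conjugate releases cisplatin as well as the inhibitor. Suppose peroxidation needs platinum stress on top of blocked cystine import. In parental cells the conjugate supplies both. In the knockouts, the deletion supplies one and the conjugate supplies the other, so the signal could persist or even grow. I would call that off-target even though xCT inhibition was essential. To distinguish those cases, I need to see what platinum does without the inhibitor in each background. Before choosing that control, I should ask whether each background releases the same amount of drug. SLC7A11 feeds the cell's thiol supply, and my conjugate has to be reduced before either part can act. The knockouts might therefore stay flat because activation is slow, which would look exactly like a missing target. RSL3 would not reveal that, and another Pt(IV) complex could stall in the same way. Free cisplatin is the useful control because it needs no reduction.

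Slower activation is only a possibility, and findings on what reduces Pt(IV) in cells are mixed, so I need to check my own compound. Measuring glutathione would not decide it, since other reductants, including protein thiols, may do the work.

I will run parental cells and both clones with vehicle, RSL3, conjugate and 5 μM cisplatin. A small inset will show total cellular platinum and the fraction bound to DNA after six hours of conjugate, as measures of uptake and release. If these are comparable between lines and RSL3 shows room for a rise, losing the response supports xCT inhibition. If they are lower in the clones, or cisplatin works there while the conjugate fails, I will report only that the response is absent.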